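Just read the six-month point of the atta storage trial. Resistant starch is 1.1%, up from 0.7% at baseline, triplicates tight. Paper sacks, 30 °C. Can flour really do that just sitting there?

It's possible, but I'd bet on a difference between assay runs, especially if the pancreatic α-amylase lot changed. That alone can shift wheat wholemeal this much while kit controls stay steady. Flour is too dry for appreciable retrogradation, and although ageing proteins and released fatty acids might slow digestion a little, 0.4 points could also come from weaker amylase or less thorough washing. Tight triplicates only show agreement within a run, and moisture loss would explain just a few hundredths.

Compare the enzyme lots and control values from both dates. If you froze some baseline flour, run it beside the stored atta with fresh enzyme from one lot on two days, correcting to dry weight. A gap that persists is probably real.

Otherwise, freshly milled atta from the same wheat is the next best comparison. Freeze airtight portions now to anchor the remaining time points, and reserve enough of one lot to finish the trial.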